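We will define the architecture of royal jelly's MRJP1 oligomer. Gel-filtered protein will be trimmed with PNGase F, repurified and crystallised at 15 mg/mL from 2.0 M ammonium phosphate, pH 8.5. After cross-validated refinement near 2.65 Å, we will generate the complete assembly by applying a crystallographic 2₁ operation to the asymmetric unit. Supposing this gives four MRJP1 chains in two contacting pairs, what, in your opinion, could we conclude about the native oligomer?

Let's draw the operation first. A 2₁ axis rotates by 180 degrees and translates by half a cell repeat. We start with pair A and generate pair B. Applying it again takes us to a new pair one full repeat along, whereas a true twofold would return us to A. The contact from A to B is therefore identical to the contact from B to the next pair, and the chain continues through the crystal. If the repeat is roughly 100 Å, a one-micrometre stretch contains about 200 pairs, with no reason to stop at two.

Could that contact still be biological? At 15 mg/mL we have roughly 0.3 mM chains, rising to around 10 mM in the crystal, against micromolar levels on a gel-filtration column. Add 2 M phosphate and removal of the glycans, and contacts far too weak to survive in solution can build a lattice. MRJP1 does form filaments in acidic royal jelly, but a screw-related row at pH 8.5 does not establish their structure. Good refinement statistics support the coordinates without telling us which neighbours belong together.

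We therefore cannot conclude that the native oligomer is this tetramer. We have two chains in the asymmetric unit and an open-ended contact, most likely packing, from which we have arbitrarily cut four chains. A real tetramer may still exist, so we should check the space group and search all symmetry mates for a closed assembly around a pure twofold, comparing buried surfaces and looking for density from the partner peptide apisimin. Then we should test candidates by SEC-MALS or native mass spectrometry and SAXS, before and after PNGase F. Four trimmed chains would weigh roughly 190 kDa, with apisimin and glycans adding to that.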